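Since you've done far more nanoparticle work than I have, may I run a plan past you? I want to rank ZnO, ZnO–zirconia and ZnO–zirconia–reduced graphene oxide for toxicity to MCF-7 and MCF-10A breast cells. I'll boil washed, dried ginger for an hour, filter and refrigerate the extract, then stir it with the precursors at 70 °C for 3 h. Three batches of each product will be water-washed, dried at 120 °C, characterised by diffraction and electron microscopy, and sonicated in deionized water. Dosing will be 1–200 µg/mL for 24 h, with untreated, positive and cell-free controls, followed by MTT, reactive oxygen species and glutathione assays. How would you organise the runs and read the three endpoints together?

If your ranking proved wrong despite clean controls, I'd look for something that travels with the particles and acts only on cells. Endotoxin fits, since it survives boiling and drying at 120 °C. However, it would have to kill these epithelial cells on a scale rivalling ZnO, and neither line is readily killed by it. It is unlikely to change your ranking.

I'd next look at the medium, because serum binds dissolved zinc and alters aggregation. The two lines normally use different media, which could create a modest apparent cancer selectivity. Ranking within each line remains valid, but confirm any selectivity in a shared exposure medium.

Your plan should work. Treat each synthesis batch as a block, running all three materials on both lines on the same day, at consistent confluence and with freshly sonicated stocks. Concentrate doses around 10–100 µg/mL, roughly where I'd expect the steep fall in viability. Rank by MTT IC50, reporting it per total mass and per estimated ZnO content. Subtract your cell-free blanks and spin particles out of the dissolved formazan. Measure reactive oxygen species at about 2–6 hours as well as 24, and glutathione per protein, at doses around and below the IC50. Rising oxidants and falling glutathione before or below the point of MTT loss support oxidative stress as a contributor. Changes seen only at lethal doses may simply follow cell death, while an MTT drop alone calls for a cell count to separate death from slowed growth or metabolism.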